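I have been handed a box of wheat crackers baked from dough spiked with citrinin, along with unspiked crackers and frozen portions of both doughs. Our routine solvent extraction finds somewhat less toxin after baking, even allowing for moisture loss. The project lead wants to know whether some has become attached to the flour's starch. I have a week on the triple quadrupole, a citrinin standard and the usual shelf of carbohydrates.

A triple quadrupole monitoring transitions sees only what I tell it to, so I need a reference mixture that really contains the conjugates. Methyl glucoside would be convenient, but it can destroy citrinin while giving almost nothing to tune on. I need real starch, digested into measurable pieces.

I also need the right precursor. The intact ester is barely visible. Citrinin plus glucose, minus both water and CO₂, gives m/z 369.154, and another glucose gives 531.207.

First I'll combine 100 mg soluble starch, 100 µL water and 200 µL citrinin (1 mg/mL in acetonitrile) in triplicate, alongside starch-only and toxin-only vials. After overnight evaporation, they get 60 minutes uncapped at 140 °C.

Next I'll add 2 mL water and 100 µL heat-stable α-amylase and shake occasionally for 30 minutes at 95 °C. I'll mix 200 µL cooled supernatant with 800 µL acetonitrile, spin at 15,000 g for 10 minutes, and dilute with water to 40% acetonitrile.

Using reversed-phase LC and positive electrospray, I'll develop transitions on that digest, starting with 369 → 207. I want peaks ahead of citrinin, over twice the starch blank and absent from the toxin-only vial. My instrument cannot check masses to 5 ppm, so I'll seek extra support by heating 20 µg citrinin dry with 200 µg glucose at 160 °C for 10 minutes. Substituting ¹³C₆-glucose should move 369 to 375.

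Then I'll digest 1 g of each ground cracker or dough in 4 mL acetate buffer (50 mM, pH 4.9) with 200 µL amylase as before, followed by 1 mg amyloglucosidase overnight at 55 °C and the same cleanup. I'll measure free citrinin and decarboxycitrinin too, expecting mostly surviving toxin and weak conjugate signals.

Calibration against citrinin will be rough and probably low. My report must say that the supporting evidence is thin, the structures lack NMR confirmation, and their toxicity is unknown.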